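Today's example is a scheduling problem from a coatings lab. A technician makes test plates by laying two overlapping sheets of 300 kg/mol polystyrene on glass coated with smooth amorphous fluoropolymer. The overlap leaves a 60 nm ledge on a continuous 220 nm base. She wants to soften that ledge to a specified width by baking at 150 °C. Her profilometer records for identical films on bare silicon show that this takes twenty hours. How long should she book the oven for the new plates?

Notice that we now have long chains on a low-energy surface. The melt will slide at its base, so copying the twenty hours would spread the ledge too far.

How much does it slide? Dewetting slip lengths can be a hundred times too large here, probably because gentle flow leaves some chains adsorbed. But please don't conclude that only tens of nanometres remain. That is true only of short chains. Above roughly 100 kg/mol, the slip length b levels off near 300–350 nm. Its scale is the monomer size times the number of monomers between entanglements: b* = aNe/n. Use the matched values a = 0.3 nm, Ne = 517 and n = 0.45 adsorbed chains per chain cross-section, and you get 345 nm.

Now take h₀ as the base plus half the ledge, or 250 nm. The speed-up is 1 + 3b/h₀, about five, so she should book about four hours. These constants come from one polymer and coating type, so she should profile her first plate before baking the batch.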